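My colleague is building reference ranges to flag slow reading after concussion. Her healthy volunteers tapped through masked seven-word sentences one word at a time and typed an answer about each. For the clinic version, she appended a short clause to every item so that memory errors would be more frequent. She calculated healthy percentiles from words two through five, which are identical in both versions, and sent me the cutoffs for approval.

These cutoffs should not go to the clinic yet. Identical words need not have comparable times when the sentences around them differ in length. With a moving window, longer sentences can take around 25% less time per shared word, including words well ahead of the addition. A tougher memory task does not guarantee more careful reading.

If that reduction applies here, a patient who takes a third longer than normal would look average, since 1.33 × 0.75 is about 1. The screen would miss people it was built to find.

She should collect healthy norms on the exact clinic version, with the same number of trials, fillers and question mix, and recalculate the percentiles. Rescaling the old norms is unsafe, because the size of the effect rests on nonrandomized evidence and is unknown after concussion.

To measure the discrepancy, she can randomly allocate healthy volunteers to either version and compare log reading times on words two through five. She should not first remove each person's mean speed, as that would remove the version difference too.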